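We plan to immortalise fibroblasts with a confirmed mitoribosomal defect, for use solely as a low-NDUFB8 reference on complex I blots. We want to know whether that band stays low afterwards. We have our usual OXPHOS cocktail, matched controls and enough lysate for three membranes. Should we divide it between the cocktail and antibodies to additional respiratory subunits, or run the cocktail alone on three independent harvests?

Best answer: A single band per complex invites the mistake of taking presence for performance, which conceals failures at later steps. Lettuce rich in the pigment reporter RUBY, for example, can make yellow pollen and still set almost no selfed seed. In cells like yours, the cocktail's MT-CO2 band can look normal despite deficient complex IV, so clearing that complex takes COX4 and an activity assay.

That error needs someone to draw a conclusion about complex IV, however, and you will draw none. You are asking about the amount of NDUFB8, which the cocktail measures directly. MT-CO2 could be thoroughly misleading without changing your answer.

Take the second option. Run the three harvests beside their controls, normalise to total protein, and adopt the line if NDUFB8 is consistently below the control range.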